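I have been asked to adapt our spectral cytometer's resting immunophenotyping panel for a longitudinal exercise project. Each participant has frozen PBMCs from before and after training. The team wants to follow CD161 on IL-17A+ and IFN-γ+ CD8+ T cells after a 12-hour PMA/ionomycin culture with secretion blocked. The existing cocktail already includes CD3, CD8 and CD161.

I can't simply append two cytokines to this panel. Its surface CD161 stain suits resting cells, but after PMA/ionomycin much of that protein seems to move inside. Spectral unmixing cannot rescue an antibody that never reached its target. Pairing visits won't fix the undercount either, since the loss might differ between them.

So I'll take CD161 out of the surface cocktail. After viability and surface staining, I'll fix and permeabilize with the Foxp3 set and block Fc receptors. DX12 can still bind at that point, so it goes in with the cytokine antibodies for 30 minutes at 4°C in permeabilization buffer, followed by two washes. My fluorescence-minus-one controls must be permeabilized too.

At every visit I'll divide CD161+ CD8+ producers by all CD8+ producers, separately for each cytokine, and head the column "surface plus intracellular CD161."

Support for this is modest, and I may regain only part of the signal. On spare cells from a few people, I'll check which staining order keeps the stimulated CD161+ frequency nearest its unstimulated value.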